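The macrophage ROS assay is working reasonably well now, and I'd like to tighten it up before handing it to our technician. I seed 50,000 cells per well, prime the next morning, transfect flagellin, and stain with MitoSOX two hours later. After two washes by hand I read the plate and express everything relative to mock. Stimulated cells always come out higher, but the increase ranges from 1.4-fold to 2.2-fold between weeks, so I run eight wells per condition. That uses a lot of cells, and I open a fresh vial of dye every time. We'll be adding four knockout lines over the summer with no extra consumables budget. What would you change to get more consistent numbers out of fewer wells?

I would first work on transfection consistency and cell loss, then drop to four wells per condition. Extra wells do little for variation between weeks, which you can check by recalculating old runs using only four.

1. Standardize the stimulus. Use single-use flagellin and priming aliquots, one transfection master mix, and fixed priming and complexing times. Keep cell age or passage within a narrow range.
2. Reduce cell loss. Flagellin causes pyroptosis, so compare 30, 60 and 120 minutes once and take the earliest clear response. Try one gentle wash, too.
3. Match lysis. Rupture can hide higher wild-type ROS when knockouts resist pyroptosis. Run those comparisons with and without 5 mM glycine, from an hour before transfection through reading. It limits rupture while leaving gasdermin D pores active. Protection needs confirming with flagellin, so check that it equalizes LDH release.
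4. Correct each well. Subtract a cell-free dye blank, then normalize to Hoechst (about 1 µg/mL), added after the MitoSOX read. Match mocks for genotype and glycine.
5. Stretch the dye. One 50 µg vial makes about 26 mL at 2.5 µM, enough for 260 wells at 100 µL. Freeze single-use DMSO aliquots, dark and dry, for up to two weeks.
6. Anchor every plate. Include wild-type mock, stimulated and antimycin wells, avoid the edges, and compare knockouts with wild type from the same day across at least three independent experiments.

Before the knockouts arrive, have your technician run two plates alongside you and set provisional limits for the blank and antimycin response. If antimycin stays steady while flagellin varies, focus on priming, transfection and lysis.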